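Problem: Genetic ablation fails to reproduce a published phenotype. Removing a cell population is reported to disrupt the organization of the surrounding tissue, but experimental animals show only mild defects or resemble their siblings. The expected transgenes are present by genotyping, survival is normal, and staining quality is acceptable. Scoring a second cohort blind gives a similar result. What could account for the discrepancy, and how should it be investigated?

Incomplete or late ablation is the likeliest explanation, because genotyping doesn't show that the cells died. A few survivors may suffice, or the cells may finish their organizing job before dying.

First, count them before, during and after the critical period, using a marker independent of the driver, plus a cell death stain. Image their membranes too, since remnants may still provide contact cues. In the pupal fly brain, removal by hid can take days despite near-complete loss in adults, though other tissues may clear faster. If many cells remain, check driver expression, then increase effector dose or switch effectors. If they die or clear late, induce earlier. If they disappear and return, sustain the ablation.

If removal is complete and timely, compare background, temperature, scoring stage and phenotype definition with the paper, and run the authors' stock alongside yours. Should that also fail, try an independent method such as laser ablation. The original defect may reflect bystander damage or driver expression in other cells.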